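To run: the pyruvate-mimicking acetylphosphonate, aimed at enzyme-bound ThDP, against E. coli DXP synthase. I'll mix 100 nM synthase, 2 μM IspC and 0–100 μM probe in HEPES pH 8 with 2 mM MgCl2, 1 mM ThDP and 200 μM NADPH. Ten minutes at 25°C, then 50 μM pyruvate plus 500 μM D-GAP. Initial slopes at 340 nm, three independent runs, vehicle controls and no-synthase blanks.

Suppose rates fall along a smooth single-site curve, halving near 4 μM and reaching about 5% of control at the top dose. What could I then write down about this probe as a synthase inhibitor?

Because the signal comes from IspC, inhibition of that enzyme could masquerade as synthase inhibition. The capacities are very unequal, however. At a rough turnover of one per second, 100 nM synthase supplies about 0.1 μM DXP per second, whereas 2 μM IspC has a maximum capacity of tens of micromolar per second. Allowing for its Km, the coupling lag should be several seconds. IspC would need roughly 90% inhibition to halve the observed slope, and that would have to occur at only 4 μM probe. This is unlikely for a pyruvate mimic lacking the metal-chelating hydroxamate of fosmidomycin. Supplying DXP directly to IspC would confirm the point.

The 1 mM ThDP greatly exceeds the probe, but should not consume it, since adduct formation depends on activation of the cofactor by the enzyme. The synthase itself binds only about 0.05 μM at the midpoint. Pyruvate runs out before NADPH, falling by a few micromolar per minute, so slopes taken just after the lag and within the first minute or two should approximate initial rates.

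A single-site curve with a 4 μM midpoint predicts about 4% activity at 100 μM, matching the observed 5%. The probe can therefore be recorded as inhibiting E. coli DXP synthase essentially completely, with an IC50 of about 4 μM in this coupled assay at 50 μM pyruvate and 500 μM D-GAP after ten minutes of preincubation. Reversible competition with a pyruvate Km near 50 μM would imply a Ki of roughly 2 μM, but this curve alone does not establish competition, reversibility or the ThDP adduct.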